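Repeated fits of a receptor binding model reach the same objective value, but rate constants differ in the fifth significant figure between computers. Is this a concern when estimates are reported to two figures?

No, this isn't a concern. Differences in the fifth significant figure are expected, because processors and numerical libraries round slightly differently and the optimizer stops at slightly different points within its tolerance. Report your two figures, and note the software versions and tolerances in the methods.

The uncertainty that matters comes from the data and will almost certainly be much larger, so give each constant a confidence interval from profile likelihood or bootstrapping.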